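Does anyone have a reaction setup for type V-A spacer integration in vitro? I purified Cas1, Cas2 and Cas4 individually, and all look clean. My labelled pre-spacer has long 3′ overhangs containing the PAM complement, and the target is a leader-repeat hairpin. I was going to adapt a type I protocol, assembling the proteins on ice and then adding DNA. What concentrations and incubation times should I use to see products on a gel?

Change the order before worrying about anything else. Cas1 activates Cas4 in some type I systems, but with individually purified type V-A proteins it can block Cas4 cleavage. Your overhangs would stay long, and you would probably see no integration.

Start with roughly 10 nM pre-spacer and 5 µM Cas4, with no other protein, for 30 minutes at 18 °C. Use a pH 7.5 buffer containing 10 mM MgCl₂ and 1 mM DTT, since Cas4 is inactive without reductant. Next add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin. After 30 minutes at 30 °C, quench with EDTA and proteinase K and run denaturing PAGE.

Free Cas4 can eat the whole substrate, so vary its dose and time until you get a shortened band that lasts. If you really want a single addition, use a co-expressed, co-purified complex.

Support for this comes from qualitative gels in one system, so run your original mix alongside. Also include a no-Cas4 reaction, and check Cas1–Cas2 on a pre-trimmed duplex.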